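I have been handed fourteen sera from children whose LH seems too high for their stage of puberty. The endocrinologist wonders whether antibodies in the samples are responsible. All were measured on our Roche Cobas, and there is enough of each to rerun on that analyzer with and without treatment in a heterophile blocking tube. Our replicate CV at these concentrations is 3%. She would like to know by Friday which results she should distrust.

My first question is whether the tubes could add signal of their own. That happens with Beckman Access/DxI LH, where a minority of treated sera jump severalfold, probably because the blocker's mouse antibodies interact with goat anti-mouse complexes on the particles. But these samples are staying on the Cobas. Its LH assay uses streptavidin particles, and blocking ordinarily leaves its results almost unchanged. I can do the usual comparison.

I will split each serum, treat one portion as the tube instructions direct, and measure both in one run alongside normal control sera. Then I will divide each treated value by its untreated partner. With a CV of 3%, changes beyond 2.8 × 3%, or about 8%, exceed what I expect from imprecision.

If a sample falls well past that limit while the controls hold steady, I will report probable interference and withdraw the original value. If it stays put, I will write that blocking found no evidence of interference. No blocker catches everything, so I will offer further testing wherever the clinical mismatch persists.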